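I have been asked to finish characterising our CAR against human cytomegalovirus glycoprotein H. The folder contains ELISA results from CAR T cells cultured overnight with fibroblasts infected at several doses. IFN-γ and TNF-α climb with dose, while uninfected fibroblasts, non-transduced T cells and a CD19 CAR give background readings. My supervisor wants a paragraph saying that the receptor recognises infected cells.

These curves come from wells in which more infection means both more infected fibroblasts and more released virions. Both carry glycoprotein H, so either could trigger the CAR, and our controls would stay negative regardless. Washing or using UV-inactivated inoculum would miss progeny released overnight.

My priority is therefore a plate without fibroblasts. I will give 50,000 T cells either no virus or purified virions at 0.5–8 infectious units per cell, then collect supernatant at 24 hours. I need our CAR, the CD19 CAR and non-transduced cells, with anti-CD3/CD28 as the positive control. If only ours responds to virions, it recognises particles. I cannot predict that from the little evidence available.

Next I will run qPCR on infected-culture supernatants at every dose and compare cocultures with virion-only wells at matched genome counts. Similar cytokine levels would mean particles could explain our curve. I won't subtract, since the stimuli may not add.

The fibroblasts need their own evidence. I will choose the coculture day by staining them unpermeabilised, because internal antigen is out of the CAR's reach. Using our luciferase reporter stock, I will divide supernatant luciferase after six hours of coculture by that from infected wells without T cells. A ratio above the non-transduced control indicates recent lysis. Virus-free cells displaying the antigen will separately test cell-bound triggering.

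Lower viral load would not prove killing, so I will transfer cell-free coculture supernatant onto other infected cells, with and without cytokine-neutralising antibodies. I will also test the CD19 CAR on CD19-expressing fibroblasts across infection doses. Falling IFN-γ would suggest suppression, which virion stimulation might mask, although that is unproven.

For now, my paragraph will say that the cells respond to cell-associated antigen, virion-associated antigen or both. The stronger claim must wait for surface staining and specific lysis.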